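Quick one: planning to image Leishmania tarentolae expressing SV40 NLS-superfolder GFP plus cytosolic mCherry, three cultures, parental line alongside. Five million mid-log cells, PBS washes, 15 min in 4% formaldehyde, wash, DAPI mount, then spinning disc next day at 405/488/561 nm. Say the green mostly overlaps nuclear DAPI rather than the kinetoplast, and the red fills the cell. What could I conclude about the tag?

Let's sketch the cell with its two DAPI landmarks: the larger nucleus and the small, bright kinetoplast inside the mitochondrion. Could native fluorescence fool us? Mitochondrial flavins do emit green, but that signal would follow the mitochondrion and the kinetoplast region. To explain our picture, it would have to rival expressed GFP and sit in the nucleus, which is unlikely. The parental cells, imaged at identical settings, will show how small it is.

Could GFP simply have diffused in? It is small enough to cross nuclear pores, but so is mCherry. Diffusion alone should give us two similarly widespread colours. Having red throughout the same fixed cells while green concentrates in the nucleus argues against both passive entry and a general fixation artefact.

We can therefore conclude that the SV40 NLS-tagged GFP is enriched in the nucleus, supporting the tag working as a nuclear targeting signal in L. tarentolae. We can put a number on that by comparing background-subtracted nuclear-to-cytoplasmic ratios for green and red. Some cytoplasmic green is expected from such a small protein leaking back out, and how well the tag carries larger cargo would be a separate question.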